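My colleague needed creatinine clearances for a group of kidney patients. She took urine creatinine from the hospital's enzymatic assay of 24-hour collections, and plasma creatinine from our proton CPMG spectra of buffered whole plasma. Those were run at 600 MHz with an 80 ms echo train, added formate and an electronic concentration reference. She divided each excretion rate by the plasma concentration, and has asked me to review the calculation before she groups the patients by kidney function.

The denominator comes from CPMG spectra of plasma that still contained its protein. CPMG suppresses protein-bound signal, so that value underestimates total creatinine, while the urine assay has no matching loss. If plasma creatinine reads a quarter low, clearance comes out a third too high, which could put a patient in a healthier group.

She can repair this from the existing spectra, because fast-exchange binding broadens a peak in step with the signal it removes.

First, she should confirm that her visible concentrations include the buffer dilution. The electronic reference is suitable, since protein cannot bind it.

Second, she should record a well-shimmed, protein-free standard of creatinine and formate, matching the original buffer, temperature and apodization.

Third, she should fit the same creatinine line, and formate, in the standard and every patient's spectrum. She needs full widths at half maximum in Hz, with neighbouring creatine deconvolved. These fits deserve the most care, because an error of 0.1 Hz moves the correction factor by about 0.06.

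Fourth, using nonbinding formate to track shimming, she should calculate for each patient:

Shim = plasma formate width − standard formate width

Broadening = plasma creatinine width − Shim − standard creatinine width

Total = Visible × (0.567 × Broadening + 0.9984)

Finally, she should recompute clearance with Total. As an illustration, 0.60 Hz of broadening gives a factor of 1.34, turning 72 mL/min into about 54 mL/min. Binding varies between patients, so individual factors are preferable to an average.

Clearly negative broadening calls for checking the fit and standard. An additional T₂ correction would count the loss twice, although incomplete T₁ recovery remains uncorrected. The coefficients suit her settings but derive from a single spectrometer, so she should check them using methanol extracts of comparable plasma. Her report should say that the clearances rest on linewidth-corrected estimates, and flag patients within roughly 10% of a group boundary.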